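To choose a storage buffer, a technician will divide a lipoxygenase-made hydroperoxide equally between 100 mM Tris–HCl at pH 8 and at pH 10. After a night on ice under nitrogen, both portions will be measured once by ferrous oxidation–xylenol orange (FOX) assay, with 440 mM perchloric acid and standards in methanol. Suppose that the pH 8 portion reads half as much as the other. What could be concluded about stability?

Model answer. The treatment is still present during measurement, yet absent from the standards. In any such design, an effect on detection can be mistaken for an effect on the substance.

Here the storage buffer could produce the entire gap. Cumene hydroperoxide gives about half as much FOX signal in Tris at pH 8 as at pH 10, for reasons not yet established. If this product does likewise, equal survival would look like a 50% loss at pH 8, and a suitable buffer would be rejected.

Nothing about stability follows yet, because FOX depends on sample buffer and pH despite its excess acid. The technician should prepare fresh standards of the product, plus a blank, in each storage buffer and assay them immediately. Each stored portion should be converted with its own buffer's slope, and only then compared with the starting concentration.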